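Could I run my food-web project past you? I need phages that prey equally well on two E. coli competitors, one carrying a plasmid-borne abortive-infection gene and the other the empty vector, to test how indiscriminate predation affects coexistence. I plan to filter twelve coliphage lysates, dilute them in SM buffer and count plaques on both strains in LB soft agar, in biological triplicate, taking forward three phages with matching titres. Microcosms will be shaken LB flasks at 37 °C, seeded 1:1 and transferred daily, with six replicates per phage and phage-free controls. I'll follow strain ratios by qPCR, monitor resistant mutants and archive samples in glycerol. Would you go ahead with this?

Consider what it takes to make a plaque. One infection must start a chain that spreads far enough to become visible, and after that it counts as one plaque whether it is large or tiny. Matching titres therefore show that a phage establishes about equally often on both lawns, but say little about how quickly it multiplies or kills.

Now suppose the abortive-infection system partly works. As a rough illustration, it might cut the average yield from 100 progeny to 30. Most plaques could still form, perhaps smaller, and the phage would pass our screen. Yet over three infection cycles, amplification would differ nearly fortyfold. In the microcosms, phage pressure would then depend on the proportion of defended cells. Abortively infected cells generally die too, and shaking shares any protection between strains, so this need not favour the carrier. It would nevertheless make one competitor a partial sink for phage, and we could wrongly attribute the resulting dynamics to predation on equivalent prey.

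Other concerns look less serious. The empty vector and phage-free flasks account for the gene's ordinary growth cost. Receptor mutants could sweep through either strain, but we are already monitoring resistance. The qPCR will detect DNA from lysed cells as well as survivors, which could blur ratios just after a crash, although daily dilution and regrowth should limit its effect on longer trends. Filtering and diluting the lysates also makes bacterial carryover or clearing by bacteriocins unlikely to explain discrete plaques.

I would add one step before choosing the three phages: compare each candidate on both strains separately in shaken LB at 37 °C, starting at low multiplicity and following bacterial killing and free phage production over time. We then take forward those that match in liquid too. I am confident that plaque counts can conceal partial defence, though we cannot yet tell whether these phages are affected.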